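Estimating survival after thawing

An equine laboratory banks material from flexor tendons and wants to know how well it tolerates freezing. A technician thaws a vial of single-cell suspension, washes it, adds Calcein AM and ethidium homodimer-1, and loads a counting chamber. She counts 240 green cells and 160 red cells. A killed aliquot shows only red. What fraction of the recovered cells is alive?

Suppose L living and D dead cells are detected with probabilities p and q. The expected counts are G = pL and R = qD, so G/(G + R) equals the true fraction, L/(L + D), when p = q.

Inside dense fibrous tissue, poor Calcein AM access can push p far below q, mimicking death. Here the cells are individually suspended, with no matrix blocking either dye, so both probabilities are close to one.

The ordinary calculation therefore applies without digestion. Viability is 100 × 240/(240 + 160), or 60%.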